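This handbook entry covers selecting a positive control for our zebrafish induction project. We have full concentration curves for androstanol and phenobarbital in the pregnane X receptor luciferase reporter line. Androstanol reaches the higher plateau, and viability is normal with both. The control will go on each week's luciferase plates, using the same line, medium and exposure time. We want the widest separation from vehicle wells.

1. Confirm where the control will be used. Reporter rankings can mislead when carried over to enzyme activity in primary hepatocytes, where millimolar phenobarbital can outperform androstanol, possibly because those cells clear steroids. This control stays in the reporter line, so the existing ranking applies.

2. Choose androstanol, because its higher plateau gives the wider signal window.

3. Use the lowest concentration that sits securely on that plateau, so small pipetting errors barely affect the signal.

4. Include matched vehicle wells and log fold activation weekly to reveal drift.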